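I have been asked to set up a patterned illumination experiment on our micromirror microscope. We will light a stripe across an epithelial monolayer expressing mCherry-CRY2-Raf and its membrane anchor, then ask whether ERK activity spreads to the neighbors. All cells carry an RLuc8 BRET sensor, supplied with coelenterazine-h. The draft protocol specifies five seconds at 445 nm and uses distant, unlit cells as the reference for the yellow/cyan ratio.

What else differs between the stripe and the reference? Only the stripe's reporter gets illuminated. Light near 440 nm reversibly suppresses RLuc8/coelenterazine-h output, so I could paint a convincing band of apparent activity lasting up to two minutes. Unlit cells would never expose it.

Dividing the channels will not save me. Fractional losses of c in cyan and y in yellow scale the ratio by (1 − y)/(1 − c), so losing 5% of cyan alone would add about 5%. Absorption by the substrate might be the cause, but that is unproven.

The change that matters most is the stimulus, so I will start there.

1. I will project the stripe once, for 100 ms at 490 nm, through a filter that rejects the 440 nm region. CRY2 should still respond, and about 55 µW/cm² is my starting irradiance.
2. I will focus and position the stripe using mCherry, to avoid activating anything early.
3. I will vary the dose, irradiance multiplied by time, and keep the lowest that dependably moves mCherry from cytoplasm to membrane. That confirms activation without relying on BRET.
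4. I will project the same pulse onto a monolayer with sensor and substrate but no CRY2. No stripe should appear in its ratio image.
5. I will view cyan and yellow separately. A sudden cyan dip that recovers within two minutes would worry me, but real energy transfer also takes away cyan, so the CRY2-free monolayer settles the matter.

If we later adopt an actuator that needs light near 440 nm, I will minimize the dose, time the control's recovery, and drop the affected frames.

The basis for all this is narrow, covering only HeLa cells and two wavelengths. A brief, weak 440 nm pulse might be harmless, but I would have to measure that here. A different luciferase, substrate, or photoreceptor also means checking again.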